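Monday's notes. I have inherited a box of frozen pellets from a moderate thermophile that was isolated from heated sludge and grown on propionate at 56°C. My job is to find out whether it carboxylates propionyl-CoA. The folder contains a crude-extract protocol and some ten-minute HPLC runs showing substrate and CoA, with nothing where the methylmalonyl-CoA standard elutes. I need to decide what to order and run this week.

What those runs record is production minus loss, and hydrolysis in warm extract can be fast. With steady synthesis, the surviving fraction is (1 − exp(−kt))/(kt), where k is the loss constant. If the half-life were one minute, I would see only a seventh of the product at ten minutes.

I am tempted to chase succinate, but that assumes the mutase reaches the thioester before water does. Hydrolysis alone leaves methylmalonate, so that is my first target.

I will order NaH¹³CO₃, MTBSTFA and standards of both acids, since these isomers must be separated by retention time. I will use 40 mM label at 56°C, take samples at 0, 5 and 10 minutes, and blow them dry with nitrogen. Hot acid could decarboxylate my product, so I will avoid it. After 30 minutes at 70°C in 1:1 MTBSTFA and anhydrous acetonitrile, I can compare m/z 290/289 by GC-MS against unlabeled methylmalonate.

I will accept increasing enrichment as qualitative evidence if omitting either ATP or propionyl-CoA abolishes it. Hydrolysis remains my guess until I spike the extract with authentic thioester and follow its fate.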